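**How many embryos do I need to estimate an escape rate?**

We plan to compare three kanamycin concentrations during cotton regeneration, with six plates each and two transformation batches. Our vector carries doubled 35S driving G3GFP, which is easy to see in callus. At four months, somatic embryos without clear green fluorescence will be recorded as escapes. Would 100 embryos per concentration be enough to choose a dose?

**Best answer**

Before settling the sample size, look at how an embryo gets classified. Your test for a positive is trusted because it works at an earlier developmental stage. When a marker loses visibility as tissue matures, positives get recorded as negatives, and more sampling only makes the wrong estimate more precise.

For you, every transgenic embryo too faint to call would inflate the escape rate. All three doses might look leaky, pushing you towards harsher selection that costs you good embryos.

There is a specific reason to expect this. Although G3GFP, sfGFP and Clover are all strong in cotton callus, G3GFP is pale by the four-month embryo stage. The other two remain bright in the same vector under doubled 35S, so the promoter is capable of working there. The difference is unexplained and described only qualitatively, in one cultivar, so there is no correction factor to apply.

Switch to sfGFP or Clover, and check it in embryos from several independent lines against empty-vector embryos of the same stage, without changing the camera settings. Use PCR on dim embryos before entering them as escapes. Then plan replication around independent callus lines spread over your plates and batches, since sibling embryos may be clones. If you must keep G3GFP, score every sampled embryo by PCR.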